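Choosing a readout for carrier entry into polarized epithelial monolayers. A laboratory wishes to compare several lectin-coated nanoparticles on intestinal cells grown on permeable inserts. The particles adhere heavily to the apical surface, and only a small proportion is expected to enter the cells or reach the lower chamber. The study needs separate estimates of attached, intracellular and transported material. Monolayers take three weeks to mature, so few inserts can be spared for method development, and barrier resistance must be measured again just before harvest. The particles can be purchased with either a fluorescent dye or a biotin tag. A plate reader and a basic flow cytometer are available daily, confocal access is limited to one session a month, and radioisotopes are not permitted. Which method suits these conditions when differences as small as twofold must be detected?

I would buy the fluorescent particles and use the plate reader for transport, with trypan blue quenching and flow cytometry to separate attached from intracellular material. Choose a green, pH-insensitive surface label such as Alexa Fluor 488, since embedded dye may escape quenching.

1. Optimize dose and quenching on free particles and cells in ordinary plates, then confirm on two spare inserts.
2. Dose apically for about two hours in HEPES-buffered HBSS. Include untreated, 4°C and cell-free inserts.
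3. Measure resistance, then read the basolateral fluid against standards for each particle. Ultrafilter an aliquot to check for free dye.
4. Wash cold and read the intact monolayer before and after adding 0.2% trypan blue. The signal lost estimates attached material.
5. Rinse, dissociate and run the cells in fresh trypan blue, gating out dead cells. Subtract the 4°C signal to estimate uptake, correcting for each particle's brightness.

Start with three inserts per particle in three independent runs, which should resolve twofold differences if variation between runs is around 20%.

The main risk is incomplete quenching, since 5% residual surface signal can swamp 1% uptake. Use the confocal session to check this. If the chilled signal approaches the warm signal, try displacing surface particles with repeated washes in each lectin's competing sugar before dissociation. Multivalent particles may resist, so test this on chilled cells in ordinary plates. If it fails, switch to biotin particles, masking surface tags with avidin before lysis and measuring the protected fraction by ELISA.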